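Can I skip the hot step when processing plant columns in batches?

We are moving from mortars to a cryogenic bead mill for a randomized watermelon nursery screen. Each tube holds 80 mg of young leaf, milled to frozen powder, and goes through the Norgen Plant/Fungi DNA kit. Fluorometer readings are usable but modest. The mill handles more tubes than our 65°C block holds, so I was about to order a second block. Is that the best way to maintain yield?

Lyse the whole batch at room temperature, and postpone the purchase. With this CTAB-based kit, young watermelon leaves should give roughly half again as much DNA without heat, often with a better A260/A230.

Your mill has already broken the cells, just as a mortar would. The DNA still has to bind silica, and heating may dissolve extra polysaccharides that get in its way. That explanation is unproven.

Give each tube 500 µL Lysis Buffer L and 1 µL RNase A, and vortex for 20 seconds. Leave the rack near 25°C for ten minutes, inverting two or three times. Keep it away from the chilled mill adapters, since cold can precipitate CTAB. Mix in 100 µL Binding Buffer I, ice for five minutes, spin through the filter column for two minutes at 20,000 × g, and continue normally.

The evidence is narrow, so first divide about ten spare powders equally between the two temperatures and compare fluorometric yields within pairs. Hang on to your existing block for grasses and SDS-based kits, where 65°C remains the starting point.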